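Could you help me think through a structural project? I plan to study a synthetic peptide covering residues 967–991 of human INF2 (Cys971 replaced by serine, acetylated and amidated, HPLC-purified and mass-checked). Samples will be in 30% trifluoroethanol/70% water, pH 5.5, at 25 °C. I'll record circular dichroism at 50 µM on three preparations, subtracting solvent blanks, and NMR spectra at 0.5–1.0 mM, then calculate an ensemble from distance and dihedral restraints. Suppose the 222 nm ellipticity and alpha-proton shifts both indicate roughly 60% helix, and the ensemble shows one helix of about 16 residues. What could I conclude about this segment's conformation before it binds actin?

Trifluoroethanol stabilises helices by displacing water around the peptide backbone and favouring hydrogen bonds within the chain. At 30%, that effect is often close to its maximum, and a peptide that is mostly disordered in water can become substantially helical. Circular dichroism and NMR would both report on that stabilised state, so their agreement supports the measurement without telling you how much helix the solvent created. Blank subtraction removes only the solvent's own signal.

You could conclude that this Cys971Ser peptide can form a helix of about 16 residues, with roughly 60% average helicity in 30% TFE. You could not conclude that the segment is prefolded before it binds actin. In water the helix will probably be shorter and less populated, and it may be only transient. The calculated ensemble can also overstate order, because the distance restraints come disproportionately from folded conformers.

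To address the unbound state, record circular dichroism in aqueous buffer near physiological pH and salt, then titrate TFE from 0 to 40%. Repeat the NMR without TFE, using alpha-proton and alpha-carbon shifts to locate any remaining helix, and check for concentration dependence. Strong helicity without TFE would support a preformed element, whereas a weak signal that rises steeply with TFE would suggest that much of the folding accompanies binding. Either result would describe the isolated peptide, since contacts within full-length INF2 could shift the balance.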